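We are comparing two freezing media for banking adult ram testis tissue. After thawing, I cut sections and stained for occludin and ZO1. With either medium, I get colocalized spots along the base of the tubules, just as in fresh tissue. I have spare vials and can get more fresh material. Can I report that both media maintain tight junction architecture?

Not yet. Slice through a fishing net and you see spots of twine whether it is whole or shredded. Sertoli junctions pose the same problem, so your spots show only that the proteins stayed basal.

Tease tubules from thawed tissue, label ZO1 and mount them unsectioned. Make face-on maximum projections from confocal stacks, omitting the far wall so it cannot hide holes. Then compare continuous borders with fragments across several regions per ram. The procedure comes from mice, so confirm that fresh ram tubules handled in parallel give a connected mesh.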